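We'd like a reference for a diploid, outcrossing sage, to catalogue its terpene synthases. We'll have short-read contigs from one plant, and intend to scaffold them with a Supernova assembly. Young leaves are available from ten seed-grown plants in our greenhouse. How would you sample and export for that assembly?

Your guide will come from material with two differing versions of many regions. If a guide keeps both, a scaffolder that imports sequence can install them as separate loci, even when the contigs are clean.

In weevil assemblies, a pooled megabubbles guide can leave most complete BUSCOs falsely duplicated. I'd suspect the same risk in sage, where alleles would pass for additional terpene synthases, though its size is unknown.

Use one plant, ideally the contig donor, export in pseudohap2 style, and keep only one pseudo-haplotype. In the mint family, even that can show appreciable duplication, for reasons not established. Check its duplicated BUSCOs, look for half-depth regions, and compare its length with the plant's k-mer estimate. If these indicate extra allelic copies, run Purge Haplotigs and recheck, retaining duplicates supported by depth. Finally, compare BUSCO results before and after scaffolding to learn whether your scaffolder adds copies.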